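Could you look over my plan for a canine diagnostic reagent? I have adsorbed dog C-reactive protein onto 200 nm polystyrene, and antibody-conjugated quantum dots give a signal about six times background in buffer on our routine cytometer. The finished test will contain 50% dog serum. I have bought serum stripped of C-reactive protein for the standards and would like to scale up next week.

Hold the scale-up. Even stripped serum may leave just 5–20% of your signal, which could vanish into background. Evidence covers few proteins, so test this one.

Run parallel probe titrations in buffer and 50% stripped serum, without washing, and compare plateaus. Use about 10¹¹ particles/mL throughout so that many particles contribute to each event.

Then try two orders: serum, wash, probe in buffer; and probe, wash, serum. If both match buffer, the antigen remains and detection works, so serum is obstructing binding. Verify the stripping, and proceed only if the serum plateau clears background.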